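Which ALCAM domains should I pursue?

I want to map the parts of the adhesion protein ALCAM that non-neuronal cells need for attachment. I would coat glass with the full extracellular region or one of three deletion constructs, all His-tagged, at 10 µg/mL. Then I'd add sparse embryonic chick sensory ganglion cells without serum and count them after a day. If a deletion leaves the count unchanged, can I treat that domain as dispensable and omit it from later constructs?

You first need an assay in which attachment depends on intact ALCAM. In this chick system, non-neuronal counts scarcely move between 1 and 50 µg/mL of coating, although they track ALCAM density on a nonstick background. A damaging deletion could therefore look harmless.

Reports from different labs disagree, so test the intact protein yourself. Titrate it from 50 down to 0.01 µg/mL beside uncoated glass, any underlayer by itself, and a laminin positive control. If it rises clearly above the underlayer with dose, compare constructs within the responsive range. If only laminin holds cells, troubleshoot ALCAM's binding and activity.

If the blanks hold as many cells and the curve is flat, make sure ALCAM bound. Then switch to 5 nm gold dots with polyethylene glycol between them, attaching the His tag through nickel-loaded thiol-nitrilotriacetic acid. Expect intact ALCAM to hold roughly half as many cells at 86 nm spacing as at 29 nm. Require empty glass where there is only blocker, and include linker-only dots. Compare the deletions at matched spacing and loading, and choose your domains from those counts.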